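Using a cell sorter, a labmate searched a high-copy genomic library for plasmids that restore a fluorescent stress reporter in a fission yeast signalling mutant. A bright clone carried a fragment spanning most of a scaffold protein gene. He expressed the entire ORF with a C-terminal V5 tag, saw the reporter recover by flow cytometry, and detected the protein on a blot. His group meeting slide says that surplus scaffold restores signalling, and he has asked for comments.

A coding region that loses its stop codon during library construction borrows a new ending from the vector. Since V5 also extends the protein, his two bright populations may share an abnormal scaffold terminus. Fluorescence cannot distinguish that from a surplus of normal scaffold, and the blot only confirms expression.

I would ask him to sequence each edge of the insert, check for the gene's own start and stop, and translate into the backbone wherever the frame stays open. That identifies the protein he actually selected.

The slide's claim then rests on one missing sample: the intact wild-type gene without a tag, flanked by its own promoter and 3′ UTR in the library vector. He should grow it in the same medium as the original, V5 and empty-vector strains and measure all four in one cytometry session.

If it restores comparable fluorescence, the slide stands. If it stays dim, he should keep the candidate, remake the library allele, and compare it with an unrelated tail under matching regulatory sequences. Until then, the slide should specify "V5-tagged scaffold."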